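A clay soil filled to 60% of its water capacity can still be too dry for earthworms. I've been reading that this standard figure suits artificial test soil, whereas the fine pores of natural soil grip water more tightly.

I also read about programs that count a protein's membrane-spanning helices. Some score well on mixed benchmarks and then do badly within one family, for reasons still unknown. In both cases, a number earned on one group gets treated as everyone's property. Now to my booking.

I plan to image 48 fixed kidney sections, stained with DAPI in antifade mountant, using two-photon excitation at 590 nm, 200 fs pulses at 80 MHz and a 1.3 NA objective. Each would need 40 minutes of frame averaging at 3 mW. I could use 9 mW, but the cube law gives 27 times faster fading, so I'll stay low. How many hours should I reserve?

My timetable hangs on an exponent that came from other materials. Such numbers make a newcomer look like the originals, whatever its real behaviour. Steeply bleaching dyes are my artificial soil, and if DAPI is gentler, I'll book 32 hours to avoid an exaggerated penalty.

The analogy can't give me the exponent, but limited evidence can. Under these conditions, DAPI's bleaching exponent is above 1 and no higher than 2, with no known mechanism, while signal goes as roughly power to the 1.7. Tripling power should speed fading 3–9 times and leave bleaching per finished image roughly unchanged. Saturation above about 7 mW could push that dose to 1.8 times.

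Before booking, I'll measure signal and initial fading on fresh fields at 3, 6 and 9 mW, and compare fading per detected photon. If 9 mW is acceptable and matched-count images look sound, I'll reserve about seven hours of scanning, plus slide changes.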